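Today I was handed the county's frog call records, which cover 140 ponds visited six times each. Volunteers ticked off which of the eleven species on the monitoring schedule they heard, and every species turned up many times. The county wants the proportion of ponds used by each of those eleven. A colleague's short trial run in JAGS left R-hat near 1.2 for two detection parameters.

Could such thorough coverage cause trouble? It can when total richness is estimated in JAGS by data augmentation with a Beta(0.001, 1) inclusion prior. If hardly any species were missed, the inclusion indicators mix very slowly, and R-hat for richness can stay above 1.5 despite long runs.

But my list is fixed at eleven, so there are no inclusion indicators to stick. I will keep the ordinary multispecies occupancy model, lengthen the chains, and recheck R-hat and the traces. Once they settle, I will report each frog's occupancy with its credible interval.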